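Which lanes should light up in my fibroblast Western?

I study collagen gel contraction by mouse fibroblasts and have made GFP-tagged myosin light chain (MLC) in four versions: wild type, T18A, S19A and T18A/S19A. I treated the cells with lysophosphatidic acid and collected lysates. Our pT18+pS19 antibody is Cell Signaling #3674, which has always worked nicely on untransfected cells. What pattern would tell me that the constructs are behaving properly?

Look for a GFP-MLC band in two lanes, wild type and S19A, with none in T18A or T18A/S19A. The product name suggests that only wild type should react, but on a Western this antibody also picks up S19A carrying a lone phosphate on T18. That band is no reason to discard your plasmid or report di-phosphorylation.

Your untransfected cells would not have warned you, probably because their singly phosphorylated MLC is mostly modified at S19. Microscopy can be equally reassuring, since the antibody hardly stains S19A cells. Each mutant needs checking in each assay.

First, probe a duplicate membrane for pS19, which should mark wild type and T18A. Then separate treated and untreated lysates on Phos-tag gels and probe for total MLC and with #3674. Using GFP-tagged wild type as your ladder, confirm that the S19A signal matches the middle, one-phosphate form.

The pattern is known from pig endothelial cells, so treat this as a test in your fibroblasts. The band could be faint or missing if your stimulus drives little T18 phosphorylation.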